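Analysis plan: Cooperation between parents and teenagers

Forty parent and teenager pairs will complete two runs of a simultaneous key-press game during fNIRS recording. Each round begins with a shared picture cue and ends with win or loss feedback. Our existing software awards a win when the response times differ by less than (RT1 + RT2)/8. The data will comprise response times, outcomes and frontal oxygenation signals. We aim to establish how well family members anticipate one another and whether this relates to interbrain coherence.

The scoring will be revised before collection, because the existing rule rewards two people who independently react as fast as they can. With RT in seconds from the cue, we define A = (exp(RT) − 1)/2.5 below 1.6 s and A = RT elsewhere. A win requires the raw difference |RT1 − RT2| to fall below (A1 + A2)/8. Families will be informed that fast responses make winning more difficult, but will not learn the formula or breakpoint.

Evidence for this adjustment is limited and differs between labs, so we will verify it in our age group. Pilot pairs will be assigned to race or to coordinate. If racers win as often, we will narrow the fast margins while keeping the curve nearly continuous.

Win rates will be reported by run, alongside RT distributions and raw gaps, since slow presses still receive generous margins. We will also rescore artificial pairs drawn from different families, whom real pairs should outperform. Their coherence will be subtracted to reduce shared task effects. We do not assume that the revised scoring increases coherence.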